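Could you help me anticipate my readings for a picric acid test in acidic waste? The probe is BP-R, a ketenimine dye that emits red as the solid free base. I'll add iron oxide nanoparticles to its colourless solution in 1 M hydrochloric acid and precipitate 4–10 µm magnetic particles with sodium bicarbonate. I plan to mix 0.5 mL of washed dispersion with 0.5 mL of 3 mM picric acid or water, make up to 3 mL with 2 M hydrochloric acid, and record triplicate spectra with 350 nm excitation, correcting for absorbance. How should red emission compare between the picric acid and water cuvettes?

I'll start with what a quenching assay of this kind assumes. Mixing probe with analyte and making up to volume works for a fluorophore that stays in its emissive form in the diluent, so that the blank is bright and the analyte has something to switch off. Here the red emitter is the solid free base, and the preparation itself shows how that form responds to acid: it gives a colourless solution in 1 M hydrochloric acid and comes back out when bicarbonate is added.

So could the diluent switch it off? Each cuvette gets 2 mL of 2 M acid in 3 mL, which is about 1.3 M, stronger than the acid used to dissolve the dye. The washed particles carry too little bicarbonate to matter, and attached iron oxide is not a sealed coating. Slow dissolution might preserve some emission briefly, but I wouldn't expect 4–10 µm crystals to last long in that excess. Picric acid, at 0.5 mM, adds almost nothing to the acidity.

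I also wonder about absorption of the excitation light. Even with much of the picric acid un-ionised, I'd roughly estimate an absorbance of two or more at 350 nm over 1 cm. That is too high for reliable correction, so any residual signal could look selectively quenched, and correcting a near-zero reading would mostly amplify noise.

I therefore expect little or no red emission in either cuvette, with no meaningful picric acid response, because the hydrochloric acid will already have protonated and dissolved the probe. To confirm this, I'd compare dispersion diluted in water with dispersion diluted in the acid, without picric acid. For real waste, I'd neutralise samples and blanks to a common pH at which the blank stays red, use a short path length, and check that picric acid still quenches under those conditions.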